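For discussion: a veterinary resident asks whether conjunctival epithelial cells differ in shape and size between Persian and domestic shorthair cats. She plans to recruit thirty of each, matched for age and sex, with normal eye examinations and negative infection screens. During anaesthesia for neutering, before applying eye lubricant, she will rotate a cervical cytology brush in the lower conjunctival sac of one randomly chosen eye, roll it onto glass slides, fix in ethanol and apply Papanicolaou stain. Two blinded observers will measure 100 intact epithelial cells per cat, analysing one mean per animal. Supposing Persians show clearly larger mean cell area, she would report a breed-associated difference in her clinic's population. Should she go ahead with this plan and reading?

Cell area on a slide reflects both the cat and the preparation, so we need to ask whether any step would enlarge cells more in Persians. Anaesthesia reduces tear production and blinking, and prominent Persian eyes may dry faster before lubricant goes on. However, she is sampling the sheltered lower sac, and a short exposure is unlikely to remodel its epithelium. Sampling before lubrication also keeps grease from interfering with adhesion and staining.

Next comes the brush, which can tear cells and collects from several epithelial layers. Superficial cells are larger than basal ones, so differences in eyelid shape could shift the mixture collected. This is the strongest alternative explanation, but the site and technique are the same in both groups, the lower sac is accessible in both, and damaged cells are excluded. A greater share of large superficial cells could also be part of the very difference she is describing.

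On the glass, rolling flattens cells, air drying spreads them and ethanol shrinks them. Ordinary wet fixation for Papanicolaou staining limits drying and gives clear outlines. Her areas will not equal those of living cells, but we have no good reason to expect the shrinkage to depend on breed.

We might also wonder whether chronic exposure from a flat face causes mild squamous change despite a normal examination. That would be a mechanism for the association, and it would only undermine a claim that the cells are intrinsically different. She makes no such claim, and the examinations and infection screens make overt disease an unlikely explanation.

She should go ahead as planned. I am fairly confident that the risk of a breed-specific preparation artefact is low, and that clearly larger sampled cells would support a breed-associated difference in her clinic's population.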